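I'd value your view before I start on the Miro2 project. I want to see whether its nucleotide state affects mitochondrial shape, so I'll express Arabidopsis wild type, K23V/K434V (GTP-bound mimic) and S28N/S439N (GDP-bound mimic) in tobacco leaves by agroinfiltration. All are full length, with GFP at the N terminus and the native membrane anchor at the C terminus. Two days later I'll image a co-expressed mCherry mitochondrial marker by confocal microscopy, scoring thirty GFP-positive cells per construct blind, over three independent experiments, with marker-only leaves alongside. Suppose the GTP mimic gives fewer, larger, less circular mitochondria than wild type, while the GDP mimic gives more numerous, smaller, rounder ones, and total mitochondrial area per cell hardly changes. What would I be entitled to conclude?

The first thing I would consider is whether the mutants still reach mitochondria, since a mislocalised protein could differ from wild type for the wrong reason. Targeting depends on the C-terminal anchor and its flanking residues, which your substitutions leave intact, and your GFP is at the other end. Simple loss of targeting should also push both mutants towards the marker-only appearance, which would hardly explain opposite shifts. I think this is unlikely, and GFP rims around the mCherry signal will confirm localisation in the images you already plan to take.

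The label could do more than report position. Ordinary GFP dimerises weakly and, when concentrated on an outer membrane, can stick organelles together, so that a cluster scores as one large, irregular mitochondrion. However, all three constructs carry the same tag, so this would require considerably more of the GTP mimic to accumulate. Comparing cells of similar GFP brightness addresses that, and a monomeric variant is sensible if you have not yet cloned them.

Handling also affects plant mitochondria. Agrobacterium, infiltration buffer, marker expression and laser exposure can stress cells, and prolonged mounting under a coverslip can cause hypoxic elongation. These are shared across constructs and covered by your marker-only leaves, so with freshly mounted tissue they should not generate opposing phenotypes.

You would be entitled to conclude that Miro2's nucleotide state, as modelled by these mutants, influences mitochondrial shape and number when expressed in tobacco leaves. The GTP form favours fewer, larger, elongated mitochondria, and the GDP form favours fragmentation. Constant total area suggests redistribution of the same material, consistent with a shifted balance of fusion and fission. Still images cannot distinguish more fusion from less fission or very close tethering, which needs time-lapse imaging or photoconversion. Because both GTPase domains are mutated together, you also cannot assign the effect to either one.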